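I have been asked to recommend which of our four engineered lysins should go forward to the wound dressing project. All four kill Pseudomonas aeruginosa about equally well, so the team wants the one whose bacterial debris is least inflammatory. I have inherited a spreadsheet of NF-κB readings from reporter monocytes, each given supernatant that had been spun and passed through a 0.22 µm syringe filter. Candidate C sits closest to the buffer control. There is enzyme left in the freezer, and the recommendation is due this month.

Before ranking anything, I need to know what reached the monocytes. Cationic lysins may clump inflammatory debris, and a filter can take a clear response down to baseline. C might simply clump best. That mechanism is unproven, so I will check each enzyme. I will repeat the kills, leave most of each sample unfiltered, and plate 100 µL with the lysin neutralized, requiring no colonies after overnight incubation. Then I will assay that material beside its own filtrate. My recommendation will rest on the unfiltered readings, with the filtrates showing only what the membrane removed.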